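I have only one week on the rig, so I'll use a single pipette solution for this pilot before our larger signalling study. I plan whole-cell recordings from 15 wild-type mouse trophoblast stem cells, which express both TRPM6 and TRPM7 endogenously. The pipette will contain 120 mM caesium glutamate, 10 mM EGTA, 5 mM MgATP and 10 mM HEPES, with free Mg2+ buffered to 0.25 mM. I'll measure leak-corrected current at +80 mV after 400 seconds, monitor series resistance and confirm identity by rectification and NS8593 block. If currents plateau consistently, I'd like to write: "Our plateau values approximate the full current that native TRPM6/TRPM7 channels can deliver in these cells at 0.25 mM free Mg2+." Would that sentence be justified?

The sentence equates a stable plateau with the full current available at 0.25 mM free Mg2+. That requires the recording to be faithful and nothing else in the pipette to hold the channels back.

Recording quality is reasonably covered. Caesium suppresses potassium currents, glutamate limits chloride loading, and leak correction, rectification and NS8593 block support the current's identity. Monitoring series resistance will expose voltage errors, while a sustained plateau would argue against incomplete dialysis. External divalent ions restrict permeation, but much less at +80 mV than at negative potentials.

The remaining difference between the measured current and the claimed one is the 5 mM MgATP. Besides supplying Mg2+, this complex inhibits TRPM7 in its own right at millimolar concentrations. Fixing free Mg2+ therefore does not remove its effect, and a partly inhibited current can plateau just as consistently as an uninhibited one.

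Could TRPM6 dispose of this concern? Its incorporation into heteromers reduces sensitivity to MgATP, so these cells may be suppressed much less than cells with TRPM7 alone. However, expressing both proteins does not establish what fraction of the channels are heteromeric, or whether the relief is complete. Any TRPM7 homomers could be substantially inhibited, and neither rectification nor NS8593 block would reveal the missing current. The shortfall might be small, but fifteen cells at one MgATP concentration cannot measure it.

Establishing the full current would require a comparison with nucleotide-free solution at matched free Mg2+. Simply omitting ATP from the single solution would risk rundown and make the pilot less relevant to a signalling study that depends on phosphorylation. The planned solution still provides a useful baseline, so it is the claim that should change.

The proposed sentence would not be justified. Run the recordings as planned and, if they plateau, write: "Plateau values represent native TRPM6/TRPM7-like current at +80 mV with 0.25 mM free Mg2+ and 5 mM MgATP in the pipette; the extent of inhibition by MgATP was not determined."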